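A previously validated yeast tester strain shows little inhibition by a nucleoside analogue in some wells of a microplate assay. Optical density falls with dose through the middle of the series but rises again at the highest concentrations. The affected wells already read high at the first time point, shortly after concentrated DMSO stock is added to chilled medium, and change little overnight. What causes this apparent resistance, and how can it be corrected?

The compound is almost certainly precipitating when concentrated DMSO stock meets cold medium. Particles scatter light, giving a high initial reading that stays flat, whereas resistant cells would start low and grow.

- Confirm it by running the series without cells and checking for crystals under a microscope.
- Warm the medium to 30 °C, fully dissolve the stock, and mix rapidly during addition, before adding cells.
- Make serial dilutions in DMSO, keeping its final concentration constant at about 1%.
- Exclude concentrations that remain cloudy, since blank subtraction cannot correct the unknown dissolved dose.

Fit the curve using only the soluble range. If you need to know whether cells survived in the cloudy wells, wash and plate them for colony counts.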